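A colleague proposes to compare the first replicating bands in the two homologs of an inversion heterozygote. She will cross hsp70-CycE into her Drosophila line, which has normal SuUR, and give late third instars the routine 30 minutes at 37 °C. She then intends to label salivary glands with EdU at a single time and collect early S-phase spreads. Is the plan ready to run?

She should start with 35 °C for 30 minutes, in larvae nearing pupation. In hsp70-CycE; SuUR glands, that pulse gives very early nuclei after 70 minutes of recovery and complete labeling after 90. The routine 37 °C scatters their entry over a couple of hours or more, leaving few early spreads in any one collection. Her background differs, so neither the advantage nor the schedule is assured. She should check EdU patterns at those two times beside unshocked siblings of the same stage, adjust the dissection time if needed, and then collect her spreads.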